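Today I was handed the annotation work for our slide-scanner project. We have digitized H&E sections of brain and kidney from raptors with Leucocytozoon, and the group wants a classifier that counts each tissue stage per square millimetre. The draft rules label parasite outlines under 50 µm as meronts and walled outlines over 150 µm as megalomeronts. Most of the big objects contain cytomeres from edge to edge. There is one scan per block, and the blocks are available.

My main worry is what those walls are made of. A vessel stuffed with small meronts can reach 200 to 300 µm and look encapsulated. The size rule would turn it into one megalomeront, lose all its meronts and overlook a blocked vessel. The classifier would faithfully learn that mistake, so I need to establish the labels from the blocks.

1. I will order adjacent 2 µm sections for H&E, in situ hybridization and alpha-smooth muscle actin. Coinfections need separate genus probes, since Haemoproteus megalomeronts lack the enlarged host nucleus, or central body, that I rely on for Leucocytozoon.

2. I will search extra levels for that nucleus, which one scan could easily miss.

3. For actin, I will request retrieval in pH 6 citrate at 97 °C for 20 minutes, then clone 1A4 at 1:500 for 30 minutes, adjusting the dilution against normal vessels on the slide.

4. With the scans aligned, I will check whether labeled smooth muscle or pericytes coincide with an inner cell lining, erythrocytes within an unbroken wall, and branches or links to infected capillaries. This agreement matters most. Actin alone could be capsular myofibroblasts, and blood alone could follow rupture.

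5. I will also look for indistinct, grape-like meronts with their own cytomeres, typically paler at the edge and darker centrally.

Objects with both vascular staining and vascular anatomy become "intravascular meront cluster," with a cluster diameter and notes on occlusion, gliosis and inflammation. One enlarged host cell with a central body becomes "megalomeront." Everything else becomes "large exo-erythrocytic structure, stage undetermined."

The evidence for these criteria is thin, and I cannot assume clusters are either common or rare. I will check that each label holds across levels before using it for training.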